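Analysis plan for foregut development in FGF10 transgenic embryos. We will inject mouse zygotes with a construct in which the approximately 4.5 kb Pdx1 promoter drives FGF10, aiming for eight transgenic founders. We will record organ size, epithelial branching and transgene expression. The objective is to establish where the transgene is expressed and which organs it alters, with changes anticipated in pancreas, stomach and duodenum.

Lung will be analyzed as an expected site of expression in every founder. Although it lies outside the promoter's published domain, it expresses this construct and is enlarged and malformed in about half of founders. An analysis confined to the digestive organs would leave out a major effect.

1. We will collect at E18.5, because deaths around birth would bias a postnatal sample. With an effect frequency p of one half and n of eight, 1 − (1 − p)^n gives a better than 99% chance of including an affected lung.
2. All embryos will be genotyped, and nontransgenic littermates will provide the negative tissue for every assay. No transgenic lobe will serve as a control, since earlier exposure is possible even where morphology is normal and transgenic protein is undetectable.
3. We will remove pancreas, stomach, duodenum and the complete lung. All five lobes will be photographed and processed individually, because the abnormality can be limited to one and a single sample could miss it.
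4. An observer unaware of genotype will score organ size and branching, including lobe enlargement and widened spacing of terminal branches. Each lobe will be compared with the corresponding littermate lobe.
5. Part of each organ and lobe will undergo transgene-specific RT-PCR with a no-RT control. The remainder will be fixed for in situ hybridization at several levels, as expression is strongest in isolated cells and small clusters.
6. Local production will be assigned from RNA, since secreted FGF10 can spread from its source. Any co-staining of FGF10 with PDX1 will be reported as overlap, without inferring whether expression was maintained or newly induced.
7. Malformation and expression will be tabulated separately by lobe and by founder, with the founder as the experimental unit. Samples without signal will be described as having no detectable local production at E18.5.

A founder will be classed as expressing in lung when any one lobe contains confirmed transgene RNA.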